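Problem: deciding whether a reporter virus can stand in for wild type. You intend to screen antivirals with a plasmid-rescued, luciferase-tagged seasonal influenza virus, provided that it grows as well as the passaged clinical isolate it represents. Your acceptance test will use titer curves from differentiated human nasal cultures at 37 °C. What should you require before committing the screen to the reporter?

The customary test accepts the reporter if it keeps up at an MOI of 0.01, but that can set the bar too low. A passaged isolate's curves can flatten at 0.01 and 0.1 even though it grows as well as a rescued virus at 0.001. A weakened reporter could pass against that depressed benchmark.

Remedy: Infect three inserts per virus at each of 0.001, 0.01 and 0.1 TCID50 per cell, multiplying by your cell count to get each inoculum. Plot each virus's doses together and look for flattening.

Follow-up: When the isolate falls short only at a higher dose, run it beside a separately prepared stock of identical sequence, in triplicate at that dose and at 0.001. Should yours alone lag at the higher dose only, replace it or work at 0.001. If the leading suspect, defective interfering particles, is responsible, repeating the infectivity titration will not reveal them, so assay defective genomes before recording a cause.

Decision: Commit the screen to the reporter only if it keeps up with the isolate at 0.001.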